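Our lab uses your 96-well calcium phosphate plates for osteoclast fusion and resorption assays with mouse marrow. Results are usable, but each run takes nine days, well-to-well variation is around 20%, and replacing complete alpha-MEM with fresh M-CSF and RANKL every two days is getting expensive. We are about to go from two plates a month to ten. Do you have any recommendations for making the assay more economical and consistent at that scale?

I'd start by expanding and banking the precursors in bulk, then titrating your cytokines, since uneven starting cells usually drive the variation and RANKL usually drives the reagent cost.

Pool marrow from mice matched for age and sex, culture it overnight, and expand the nonadherent cells for about three days in 25 to 30 ng/mL M-CSF on non-treated dishes. Freeze single-run aliquots. After a day or two of recovery, seed around 10,000 cells per well. If you currently plate whole marrow, this may also save two or three days on the assay plate.

Before scaling up, use one plate to compare RANKL at 10, 25, 50 and 100 ng/mL against M-CSF at 15 and 30 ng/mL, feeding every two or three days. Choose the cheapest condition that preserves both resorption and your inhibitor control's response. Feeding every three days cuts a nine-day run from five lots of medium to three. If fusion suffers, try half changes every two days. Then buy single lots of serum and cytokines in bulk, and freeze the cytokines in single-use aliquots with 0.1% BSA. CMG14-12 conditioned medium is a cheaper M-CSF source if you can titrate each batch.

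Variation of 20% is fairly ordinary for this assay, but you can often reduce it by remixing the cells as you dispense, letting plates settle for 20 minutes before incubation and keeping tips off the coating. Filling the perimeter with PBS costs 36 wells, so only do that if your existing data show an edge effect.

Finally, image whole wells with a fixed threshold, because resorption is patchy, and normalize to controls on each plate. Experiments that only need TRAP staining or fusion counts can go on ordinary plastic, typically with four or five days of RANKL, saving the coated plates for resorption.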